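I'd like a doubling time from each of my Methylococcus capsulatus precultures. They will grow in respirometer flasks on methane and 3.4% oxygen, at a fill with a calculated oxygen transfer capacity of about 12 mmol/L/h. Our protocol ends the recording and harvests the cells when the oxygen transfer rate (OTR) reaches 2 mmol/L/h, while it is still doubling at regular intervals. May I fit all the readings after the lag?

Yes. Readings need trimming when this organism, on oxygen-poor gas, is followed towards its transfer plateau, because OTR then slows for hours before levelling off and drags the fitted rate down. Your recording stops at about a sixth of capacity, with the doubling interval still constant, so it contains none of that slowdown. Regress ln(OTR) on time, glancing at the residuals as you would for any fit. The slope is µ, and the doubling time is ln(2)/µ. Use every reading from the end of the lag to harvest.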